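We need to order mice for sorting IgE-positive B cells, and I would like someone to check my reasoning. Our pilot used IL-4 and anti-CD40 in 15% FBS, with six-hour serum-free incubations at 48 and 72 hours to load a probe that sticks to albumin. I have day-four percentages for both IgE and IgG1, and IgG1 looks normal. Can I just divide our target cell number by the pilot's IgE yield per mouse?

**Best answer:** That calculation would probably make you order too many mice. Your loading steps withdraw serum glucocorticoids, which reduces IgE switching while leaving IgG1 looking normal.

Repeat the pilot with about 100 ng/mL corticosterone in both incubations. It replaces the missing activity without protein that could capture your probe. Split one mouse's cells among supplemented loading, plain loading and uninterrupted serum, matching solvent and washes, to learn how large your loss is. Adjust the dose until the IgE percentage matches uninterrupted serum, then calculate your order from that yield.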